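When a rule is fitted to the commonest kind of good sample, its mistakes fall on the other kinds.

In prime editing, designers often seek guides only beside Cas9's favourite DNA motif. The enzyme also responds weakly to a second motif, sometimes well enough to be useful. An empty search therefore doesn't prove that no suitable guide exists.

In whale identification, rules made for fins exclude angled photographs. Sunken bite scars can be plainer in those very pictures, probably because of shadow. Discarding them risks counting one animal twice. In each case the shortfall comes from the filter.

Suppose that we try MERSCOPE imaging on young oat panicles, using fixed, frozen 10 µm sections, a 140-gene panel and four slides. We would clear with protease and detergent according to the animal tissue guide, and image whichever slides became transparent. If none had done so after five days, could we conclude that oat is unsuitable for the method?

That verdict would rest wholly on an imported entrance test, with no reject ever examined. Such a test cannot tell bad material from good material that merely looks different. Transparency corresponds to the favoured motif or camera angle, and visible oat sections to the untried candidates. We might abandon a workable tissue.

Young wheat inflorescences yield good data without clearing fully, probably because their walls withstand the treatment. For oat this is only a suspicion, so run a pilot in which transparency decides nothing.

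1. Before hybridization, record autofluorescence at 10× in the DAPI channel.
2. Photobleach for 3–8 hours in 70% ethanol and compare at the same settings.
3. After embedding, digest for one day at 47 °C. Hold without enzyme at 37 °C for one to four days.
4. Recheck on the run day, and bleach three more hours if background is high.
5. Stain with DAPI and PolyT. Load if background has fallen and nuclei are distinct.
6. Judge oat by blank barcodes, known markers and agreement with bulk RNA-seq.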